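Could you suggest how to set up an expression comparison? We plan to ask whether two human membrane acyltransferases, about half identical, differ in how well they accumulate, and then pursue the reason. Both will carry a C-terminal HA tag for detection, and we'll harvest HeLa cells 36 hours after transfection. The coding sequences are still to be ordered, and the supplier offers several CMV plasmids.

Most people would ask about unequal antibody affinity, but detecting the same HA tag on both takes care of that. The less obvious issue is that two different candidates need a working environment, and you'll be tempted to pick just one. A condition that is comfortable for one can be near the other's limit. In zebrafish sperm stripped of their membranes, an ATP level that permits beating without calcium can stop it when calcium is high. Nobody knows why, but calcium alone easily gets the blame.

Similarly, a plasmid that suits only one of your sequences would make the other enzyme look inherently scarce, and send you hunting for a degradation signal that needn't exist.

An identical vector can limit related coding sequences very unequally, sometimes accounting for the entire gap. Interplay with the 5′ untranslated region may be responsible, though the evidence is thin. So order both genes in two vectors that differ between promoter and start codon, with tags and Kozak sequences unchanged. Transfect all four together, using at least two preparations of each, and dilute the lysates to confirm that every band is quantifiable. Normalize to loading and compare the enzymes within each vector. Pursue mRNA levels and turnover if the gap survives the switch.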